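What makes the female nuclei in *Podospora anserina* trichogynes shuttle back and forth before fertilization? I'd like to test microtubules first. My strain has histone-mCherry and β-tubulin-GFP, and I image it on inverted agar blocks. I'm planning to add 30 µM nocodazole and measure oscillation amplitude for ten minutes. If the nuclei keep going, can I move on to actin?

Most people would start near 30 µM, but continued oscillation could just mean surviving microtubules. On these blocks, vegetative hyphae retain bundles even at 175 µM, whereas 350 µM clears nearly all of them, in trichogynes too. The comparison is only qualitative and labs don't all agree, so test it on your own trichogynes. Run 30, 100, 175 and 350 µM beside matched DMSO controls, watching the GFP, and pick a dose that clears them. Measure amplitude only in cells whose bundles are gone, and rule microtubules out only if those nuclei still oscillate.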